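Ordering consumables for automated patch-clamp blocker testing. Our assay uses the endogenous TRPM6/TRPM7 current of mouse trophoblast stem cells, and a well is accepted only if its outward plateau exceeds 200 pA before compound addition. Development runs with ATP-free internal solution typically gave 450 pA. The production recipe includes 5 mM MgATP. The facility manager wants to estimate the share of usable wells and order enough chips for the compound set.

1. Rescale each development amplitude by 1 / (1 + ([MgATP]/3.2)^1.8), using mM, before counting passes. Native TRPM6 weakens MgATP inhibition only about twofold, unlike the insensitivity reported with overexpression. At 5 mM, 450 pA becomes roughly 140 pA, so a typical well fails.
2. Consider 2 mM if the assay allows it, because about 315 pA should remain.
3. Pilot the chosen recipe alongside ATP-free wells at matched free Mg2+, since the curve is only a starting estimate. Order chips from that recipe's pass rate.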